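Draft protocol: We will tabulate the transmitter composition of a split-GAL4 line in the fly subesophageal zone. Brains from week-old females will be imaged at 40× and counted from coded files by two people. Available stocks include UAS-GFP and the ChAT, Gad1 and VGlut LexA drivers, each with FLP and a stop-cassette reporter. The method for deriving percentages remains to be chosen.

Comments: Observer bias is already covered by the coded files. However, these stocks invite measuring the categories in different animals from the total. Categories detected by another method can reach beyond that total, however repeatable the counts. Here, extra cells in a flip-out would overstate its transmitter's share and understate what is left.

Intersections can apparently label well outside the counted parent, with the three together approaching double its size. The cause and prevalence are unknown, so add these steps.

1. Count the parent and all three intersections under matched conditions.
2. Sum the intersections. An excess beyond counting error means overlap, outside cells or both. A match doesn't prove nesting.
3. Stain the intersections for GABA to assess purity and overlap. If mutually exclusive classes still outnumber the parent, suspect outside labelling.
4. Derive percentages only within parent GFP brains, dividing marker-positive GFP cells by all GFP cells. Use anti-GABA, and try in situ hybridisation for ChAT and VGlut, whose antibodies label cell bodies poorly.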